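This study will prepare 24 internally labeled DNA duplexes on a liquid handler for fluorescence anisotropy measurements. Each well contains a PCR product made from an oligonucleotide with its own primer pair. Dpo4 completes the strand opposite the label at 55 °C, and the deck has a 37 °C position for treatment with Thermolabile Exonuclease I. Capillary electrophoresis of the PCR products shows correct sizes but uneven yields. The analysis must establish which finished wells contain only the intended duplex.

**Assignment.** Wells will be presumed to contain primers unless denaturing PAGE with SYBR Gold detects none. Only wells that pass this check may receive exonuclease directly.

**Processing.** All others will go from 55 °C immediately onto a silica column plate to remove polymerases and dNTPs. Simply moving them to the cooler position would allow weak primer pairing while Dpo4 can still extend the pairs, yielding duplexes that resist Exonuclease I. A short heating step cannot replace purification, since Dpo4 is thermostable.

Eluates will receive ThermoPol buffer to 1X and exonuclease at 0.5 µl per 100 µl. After 4 minutes at 37 °C, plates will be chilled, transferred to a preheated 80 °C block for 1 minute, and repurified.

**Acceptance.** Paired predigestion and postdigestion aliquots will be examined on native and denaturing gels. Loss of primer alone will not qualify a well, because dimer formation also consumes primer. Any new species between primer and template will require gel purification or a repeat preparation. Every primer pair will be checked, since the supporting evidence is qualitative and establishes no safe residual concentration.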